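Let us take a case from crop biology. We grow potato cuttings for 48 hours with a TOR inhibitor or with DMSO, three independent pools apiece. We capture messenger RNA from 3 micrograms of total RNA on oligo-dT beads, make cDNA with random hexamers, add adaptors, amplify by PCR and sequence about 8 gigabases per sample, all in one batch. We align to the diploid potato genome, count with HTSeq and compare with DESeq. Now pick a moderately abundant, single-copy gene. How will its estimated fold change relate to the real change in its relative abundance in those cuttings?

Your counts pass through several biased steps, since bead capture, hexamer priming and PCR each favour some sequences. However, you are comparing the same gene between samples processed together, so a transcript recovered at half efficiency in both groups keeps its fold change. To mislead you, the bias would have to change with treatment. TOR inhibition might alter poly(A) tails, but they would have to become very short to escape capture, which is unlikely for a typical gene. Three micrograms is also ample input, so PCR bottlenecking should be slight.

Mapping a probably tetraploid cultivar to a diploid reference can lose reads from divergent alleles. That loss also cancels unless the alleles both map and respond very differently, and a single-copy gene largely avoids ambiguity between paralogues. Eight gigabases gives tens of millions of reads, so your gene should have roughly hundreds to thousands of counts, with counting noise of only a few percent.

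The estimated fold change should therefore track the real change in relative abundance closely, in both direction and size, with scatter mainly from variation among your pools. DESeq expresses that change relative to the bulk of genes, so it does not measure transcripts per cell.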